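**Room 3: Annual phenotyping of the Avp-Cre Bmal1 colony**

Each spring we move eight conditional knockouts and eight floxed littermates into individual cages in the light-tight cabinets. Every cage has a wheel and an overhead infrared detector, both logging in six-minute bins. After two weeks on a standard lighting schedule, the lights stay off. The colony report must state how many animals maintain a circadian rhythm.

1. **Allow 28 dark days.** These knockouts usually retain weak home-cage rhythms, but most lose wheel rhythms after 10–20 days. Do not expect running to rescue them.
2. **Run individual chi-square periodograms on days 1–9 and 20–28.** Whole-record scores can conceal late failure. Littermates should pass both windows.
3. **Report rhythmic fractions by sensor and window.** Persistence can depend on both, even though robust mutants show similar period changes across assays.
4. **Check against knockouts housed without wheels.** Experience elsewhere is mixed, so confirm the pattern here.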